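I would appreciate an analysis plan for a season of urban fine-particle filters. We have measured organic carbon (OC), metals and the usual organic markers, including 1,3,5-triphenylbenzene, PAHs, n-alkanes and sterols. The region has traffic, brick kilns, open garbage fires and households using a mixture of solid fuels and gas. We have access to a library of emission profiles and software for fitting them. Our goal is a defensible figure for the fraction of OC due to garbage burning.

The key decision is to keep gas combustion in your chemical mass balance. Choosing only the big emitters and counting on triphenylbenzene (TPB) to pin down garbage falls short because garbage also responds to shared PAHs and alkanes. Reassigning the PAHs from gas takes much more OC than gas itself contributes.

1. Build the base case from local fuels, including gas despite its lack of a unique tracer. Use natural gas for LPG if no suitable profile exists.

2. Fit TPB, PAHs, odd and even n-alkanes and the remaining markers together, weighted by uncertainty. The model is C_i = Σ_j F_ij S_j, with ambient concentrations C, marker-to-OC ratios F and source OC contributions S.

3. Before discarding any small source, compute F_ij S_j/C_i for every marker. It should explain little of each. Consult the modified pseudo-inverse normalized matrix to identify the species steering garbage.

4. Examine collinearity. Kilns may be indistinguishable from biomass burning. If they must go, state that their OC may be unapportioned or counted under other sources.

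5. Delete gas alone for a comparison run and review all sources. Even with gas near one or two percent of OC, garbage may rise by a third to two thirds, and coal may rise too. R² and χ² can stay almost level while unapportioned OC drops, which does not make the model better. Weigh those diagnostics with fuel knowledge and residuals, particularly TPB overprediction.

6. Return to the base case and exchange garbage and biomass profiles one by one. A smoldering profile can nearly double garbage, and biomass can shift severalfold. Match local practice, using stigmastanol as evidence of dung.

7. Correlate logged TPB with logged fine-particle antimony as a qualitative check. Moderate agreement is all you should expect.

8. Publish base-case garbage OC over measured OC, together with the sensitivity range. The magnitudes above have little evidence behind them and are unverified against known contributions, so derive that range from your own runs.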